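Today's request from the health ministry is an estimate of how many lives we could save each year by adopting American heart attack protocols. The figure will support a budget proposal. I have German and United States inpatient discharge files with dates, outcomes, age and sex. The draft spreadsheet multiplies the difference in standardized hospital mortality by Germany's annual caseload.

Some of those lives would be saved only on paper. Germany normally bills deaths just after arrival as inpatient stays, while American hospitals may bill them as outpatient visits, which inflates the gap. Having only inpatient files, I will remove every stay with identical admission and discharge dates, fatal or not, from both countries' death and case counts. Then I will standardize again and show both gaps. Even the aligned gap cannot be read as preventable deaths, because it omits early care and may reflect severity or coding.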